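A chemist searching for self-cutting DNA would naturally assume that a strand running faster through a gel has become shorter. But leftover salt can fold intact strands into compact shapes that travel just as quickly. Collect that band repeatedly, and molecules that cut nothing can take over.

A plant engineer might equally trust a growing chromatography peak as more taxadiene, a drug precursor. Yet an enzyme added to boost production can raise an unidentified leaf compound that emerges at almost the same moment. Neither measurement separates the prize from its double.

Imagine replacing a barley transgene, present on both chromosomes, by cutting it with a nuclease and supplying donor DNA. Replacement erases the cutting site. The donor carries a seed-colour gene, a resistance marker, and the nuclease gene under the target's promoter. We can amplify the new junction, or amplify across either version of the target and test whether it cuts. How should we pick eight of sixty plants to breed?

These tests also recognise things by how far they travel, so any double will swell the apparent successes. Here the double is donor DNA that recombines using its copy of the promoter, forms the expected junction and lodges elsewhere. A half-cut target seems to confirm one replaced chromosome, but may reflect changes in tissues that make no seed.

The chemist can desalt and the engineer can improve the separation, but the breeder must wait a generation, and so needs a good bet. The little evidence available favours plants whose amplified target won't cut at all, probably because their nuclease worked early and strongly. Pick those with any junction band, including an oversized one, and make up the eight with half-cut plants. Then self-pollinate them and examine about twelve offspring apiece, seeking some with the junction and only the replacement at the target.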